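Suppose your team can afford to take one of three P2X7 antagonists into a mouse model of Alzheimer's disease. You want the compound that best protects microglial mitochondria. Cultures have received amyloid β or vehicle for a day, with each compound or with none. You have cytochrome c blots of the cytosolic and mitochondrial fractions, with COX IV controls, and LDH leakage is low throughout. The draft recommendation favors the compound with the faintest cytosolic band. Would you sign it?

Before you do, consider the two ways a band becomes faint. Less protein may enter the cytosol, or more may leave. Microglia appear to export cytochrome c in microvesicles, even with little LDH leakage, and loading seems to depend on P2X7. A weak antagonist could let export continue and so look like your best protector. You would spend your animals on the wrong compound.

Rank the candidates by what the mitochondria lose. Divide mitochondrial cytochrome c by COX IV, provided that marker holds steady, to get m. Then compute L = 100 × (1 − m_amyloid/m_vehicle), with the same compound present in both terms. Favor the candidate that lowers L most relative to no drug, judging by confidence intervals across independent experiments.

The export evidence is still slim, so test it in a confirming run. Clear the medium at 800 × g, return those cells to the harvest, and collect vesicles at 10,000 × g. Check that cytochrome c gained in vesicles and cytosol matches the mitochondrial loss. Otherwise, assay the leftover medium and say that your choice rests on net depletion.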